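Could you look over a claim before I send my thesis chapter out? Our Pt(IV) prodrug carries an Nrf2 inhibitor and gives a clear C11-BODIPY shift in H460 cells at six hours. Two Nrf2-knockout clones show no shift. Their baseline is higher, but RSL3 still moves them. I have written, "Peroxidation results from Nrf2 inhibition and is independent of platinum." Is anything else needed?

For now, write only that the response is absent in the knockouts. Your prodrug needs reduction, and losing Nrf2 can restrict cystine supply, so both clones might release less drug. That could coexist with a raised baseline, and RSL3 only demonstrates headroom.

I would repeat the experiment in all three lines with vehicle and matched doses of prodrug, free cisplatin, inhibitor, and both free agents together. Cisplatin skips the reduction step, so a knockout response to it would point toward trouble with prodrug uptake or activation.

Spend most of your effort on pellets collected at 2, 6 and 24 hours. Measure total platinum by ICP-MS, and intact prodrug and released inhibitor by LC-MS. Equal uptake with less release means impaired activation. Equal uptake and release supports Nrf2 dependence, although platinum may still contribute.

Please don't substitute a glutathione kit. Protein cysteines can do the reducing, so neither a low nor a normal reading answers the question. Reports on Pt(IV) reduction conflict, which is why you need to check release in your own clones.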